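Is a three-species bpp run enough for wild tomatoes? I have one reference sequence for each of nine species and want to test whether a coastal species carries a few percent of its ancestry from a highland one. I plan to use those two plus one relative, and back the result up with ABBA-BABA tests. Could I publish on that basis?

Fit three, about five and all nine species, running the larger sets with and without other major gene-flow events. With single sequences, decisive support for weak introgression can flip under those changes, even when triplets and summary tests agree. That is established for one Drosophila event, but don't presume tomatoes are safe. Use a random half of the loci and constant priors. The comparison reveals disagreement without picking a winner, so report conflicting or inconclusive verdicts as unresolved. Claim introgression only if every Bayes factor exceeds 100 and the other half confirms it.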